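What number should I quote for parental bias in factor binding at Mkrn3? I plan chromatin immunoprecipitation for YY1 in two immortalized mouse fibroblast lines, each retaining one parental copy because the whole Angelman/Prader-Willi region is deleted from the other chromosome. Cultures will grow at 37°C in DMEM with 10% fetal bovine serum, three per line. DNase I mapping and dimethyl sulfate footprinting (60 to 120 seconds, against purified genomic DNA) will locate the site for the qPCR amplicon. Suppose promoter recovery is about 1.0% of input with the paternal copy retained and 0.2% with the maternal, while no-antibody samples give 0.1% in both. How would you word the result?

Let's start with what percent input assumes. It works best when we compare the same sequence in similar chromatin preparations. Ordinary diploid cells mix the two parental alleles, but our deletions separate them, and each line's input normalises for its own copy number. That part holds.

We also assume that the lines differ mainly in which parent supplied the locus. Immortalized fibroblasts can drift in methylation, YY1 abundance and chromatin recovery, and three cultures still represent only one line per parent. Drift would have to produce a fivefold difference to explain everything. That seems less likely than imprinting, since Mkrn3 is paternally expressed and our difference runs in that direction. Similar recovery at a non-imprinted YY1 site would exclude a general difference between the lines.

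The tighter limit is our denominator. The raw ratio is 1.0 over 0.2, or five, while subtracting background gives 0.9 over 0.1, or nine. Moving the maternal value by just 0.05 either way swings that corrected ratio from six to eighteen. No-antibody samples also miss DNA that sticks nonspecifically to the antibody, so the maternal excess may not be binding at all. This leaves the direction secure but the exact occupancy ratio poorly defined.

We should therefore quote the measured recoveries: "YY1 associated preferentially with the paternal Mkrn3 promoter in these fibroblast lines, with about fivefold higher recovery before background subtraction (1.0% of input versus 0.2% for the maternal copy; no-antibody control, 0.1%). Maternal recovery was close to background." We shouldn't claim a precise ninefold bias or exclusively paternal binding.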